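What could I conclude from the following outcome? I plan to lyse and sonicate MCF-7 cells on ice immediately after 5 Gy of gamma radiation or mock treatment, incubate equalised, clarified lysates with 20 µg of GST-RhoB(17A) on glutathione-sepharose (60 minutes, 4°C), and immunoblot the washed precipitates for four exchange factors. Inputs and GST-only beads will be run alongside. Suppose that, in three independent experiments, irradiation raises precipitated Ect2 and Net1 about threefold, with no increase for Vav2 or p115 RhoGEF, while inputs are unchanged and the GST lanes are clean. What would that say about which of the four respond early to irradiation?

Nucleotide-free RhoB(17A) binds tightly to exchange factors whose catalytic sites are available, so band intensity reports the binding-competent pool. Without activation, equal inputs should give equal precipitates. Unchanged inputs and clean GST lanes argue against altered abundance or nonspecific sticking.

Ect2 and Net1 are largely nuclear, so easier extraction after irradiation could mimic activation. However, sonication disrupts nuclei in both samples, and a threefold difference in recovery would appear in the clarified inputs.

The bait could also miss Vav2 or p115 RhoGEF if they could not engage RhoB. This is unlikely, because RhoB shares nearly all of RhoA's exchange-factor contact surface and both can act on it. Bands above the GST background in the mock precipitates would confirm capture, whereas absence in both conditions would make the negative less informative.

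The outcome would indicate that Ect2 and Net1 are activated early after 5 Gy, with about threefold more of each able to bind RhoB, while Vav2 and p115 RhoGEF show no detectable activation at that time. It would leave open later responses by those two, and whether Ect2 and Net1 are required for RhoB activation in cells.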